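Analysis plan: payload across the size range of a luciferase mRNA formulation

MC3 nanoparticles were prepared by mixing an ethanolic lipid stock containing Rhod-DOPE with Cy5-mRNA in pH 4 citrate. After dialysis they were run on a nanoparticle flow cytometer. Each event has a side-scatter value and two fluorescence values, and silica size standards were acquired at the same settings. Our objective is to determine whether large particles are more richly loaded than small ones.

Rhodamine will provisionally be treated as a measure of volume. Rhod-DOPE is negatively charged and probably enters the core alongside mRNA while MC3 is protonated. Uniform loading therefore predicts nearly constant Cy5/rhodamine. Reading that ratio as payload per area would wrongly imply that mRNA concentration halves whenever radius doubles.

Radii will come from bead-calibrated scatter, allowing for the refractive index difference between silica and lipid, within the range where scatter rises with size. Cy5-negative events will be analyzed separately.

We will regress log Cy5 and log rhodamine on log radius to obtain slopes a and b. A value of b near 3 supports volume scaling, while 2 supports area scaling. The ratio change between sizes will be reported as (r₂/r₁)^(a−b).

Because radius errors can distort both slopes, we will also regress log rhodamine on log Cy5. Under uniform loading, volume predicts 1 and area predicts 2/3. The volume expectation rests on limited formulations, so a fluorescent PEG-lipid batch will verify that our cytometer recovers area scaling and will supply any per-area figures.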